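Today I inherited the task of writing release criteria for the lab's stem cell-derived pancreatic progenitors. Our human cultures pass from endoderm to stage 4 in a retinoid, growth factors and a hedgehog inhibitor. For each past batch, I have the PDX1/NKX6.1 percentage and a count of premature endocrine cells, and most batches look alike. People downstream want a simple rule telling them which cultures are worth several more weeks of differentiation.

A hasty rule of "many double-positive cells, few endocrine cells" could pass batches that make almost no beta-like cells. We use no BMP antagonist, so an intestinal program could be sitting within the population I would be calling pancreatic. Searching the PDX1-negative cells for contaminants would miss it entirely.

I therefore need PDX1, NKX6.1 and CDX2 measured on the same stage 4 cells, with gates set on definitive endoderm. My number will be the triple-positive count over the PDX1+/NKX6.1+ count. I will favor plentiful progenitors with a small ratio. Since no accepted threshold exists, I must calibrate one for each line against final C-peptide+/NKX6.1+ yield.

Should our ratios run high, my first change will be continuous Noggin, 50 ng/mL during stages 2–4, while watching for lost progenitors. Support for this is still slim, so the unchanged protocol goes through induction in parallel.

I must also write down that low CDX2 guarantees nothing. Giving 100 nM LDN193189 only in stage 2 can match Noggin's staining profile without its gain in yield. Any recipe change has to earn approval through endocrine output.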